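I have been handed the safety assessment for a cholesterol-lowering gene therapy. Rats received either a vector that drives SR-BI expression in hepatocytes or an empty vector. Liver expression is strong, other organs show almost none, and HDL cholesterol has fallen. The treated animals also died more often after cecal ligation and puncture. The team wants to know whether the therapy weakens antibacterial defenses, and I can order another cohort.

Ordinarily I would compare survival and blame immunity, but that overlooks an organ downstream of the liver. Rodent adrenals draw cholesterol from HDL, so hepatic SR-BI could empty their stores without being overexpressed there. The evidence is thin and comes from mice, so I must check in rats.

I will measure Oil Red O droplet area as a percentage of adrenal cortex, at rest and 24 hours after surgery. I will also compare septic corticosterone between vectors, since even an inadequate response can rise from baseline.

Above all, the new cohort needs four arms, with each vector group split between steroid replacement and vehicle. I will use a glucocorticoid plus a mineralocorticoid, with doses established for rats. Each steroid arm gets compared with its own vehicle arm, because steroids could erase the gap just by harming the empty-vector animals.

Rescue accompanied by depleted lipid and low corticosterone would implicate the adrenals. Rescue alone might reflect direct suppression of inflammation, and no rescue would send me toward other mechanisms.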